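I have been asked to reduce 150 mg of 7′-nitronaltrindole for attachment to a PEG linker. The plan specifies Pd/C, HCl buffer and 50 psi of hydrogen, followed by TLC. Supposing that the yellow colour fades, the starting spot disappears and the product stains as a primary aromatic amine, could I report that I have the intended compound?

All three observations concern one functional group, while the whole molecule will be exposed to catalyst and additives. Other sites can react, producing relatives that pass the same tests. I am reminded of oxygenase assays, where supplementary iron can turn a cyclic peroxide product into an isomer, probably by cleaving its oxygen–oxygen bond. The mass still looks right.

My routine additive is HCl, and my second reactive site is an electron-rich phenol. An amine altered there would still stain, so I would overstate purity. In fact, this substrate can give a monochlorinated amine under these reducing conditions, probably on that ring, although the mechanism and amount are unknown. I could claim only that the nitro group had been reduced.

I will ask to substitute acetic acid and use the free base. Then I will run positive-ion LC-MS for the target at 430.21 and the +34 Da pair at 464.17 and 466.17, about 3:1. No extra peak gets labelled over-reduction until I have its mass, and any chlorinated amine comes out before the PEG goes on.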